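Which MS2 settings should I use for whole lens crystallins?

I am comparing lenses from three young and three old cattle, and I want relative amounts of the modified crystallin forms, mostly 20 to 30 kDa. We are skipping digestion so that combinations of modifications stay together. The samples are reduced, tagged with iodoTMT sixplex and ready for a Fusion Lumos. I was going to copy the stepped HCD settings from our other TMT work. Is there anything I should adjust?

Best answer: An undigested protein gives useful backbone fragments at a much lower collision energy than it needs to release iodoTMT reporters. A stepped 30/40/50% scan can therefore identify your crystallins nicely while leaving roughly three quarters of the cysteine-containing forms short of a full set of channels. The remaining ratios can be perfectly believable, which makes the loss easy to overlook.

Set up two scans on the same precursor. Take the identification from CID at 25% and the reporter intensities from HCD at 80%, both normalized, starting with 2 m/z isolation. The slower cycle costs nearly a third of your identifications, but you should quantify about twice as many forms. Even then, expect around four in ten cysteine-containing identifications to remain incomplete.

Accept only forms that have a cysteine and all six reporters. Check the sequences, because a crystallin without cysteine cannot carry this label, and any reporters assigned to it probably come from a co-isolated neighbor.

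These energies are not established optima for lens proteins. Try one injection first, and judge any adjustment by how many forms are fully quantified.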